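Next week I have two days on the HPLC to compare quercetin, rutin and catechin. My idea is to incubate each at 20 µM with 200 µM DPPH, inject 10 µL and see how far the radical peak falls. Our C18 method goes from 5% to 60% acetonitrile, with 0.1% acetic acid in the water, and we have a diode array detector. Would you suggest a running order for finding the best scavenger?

Spend the first day choosing a DPPH concentration. With 95% water at the start, the run itself can reduce all of your 200 µM radical, leaving nothing to compare.

Drop the acetic acid, since it interferes with separating the radical from reduced DPPH-H. Then make 10 µL injections of plain methanolic DPPH at half-millimolar intervals between 0.5 and 3 mM. Follow the ratio of the radical peak (517 nm) to the DPPH-H peak ahead of it (330 nm). It should climb and then settle as losses become less important. Verify that the detector is still linear, and pick a concentration comfortably inside the settled region. Expect to need roughly 2.5 mM, though that estimate may not transfer to your column.

On the second day, assuming it does, mix 1 mL of 3 mM DPPH with 0.2 mL of each flavonoid at 3 mM and several dilutions. Include methanol and inactive flavone controls. Inject each after 50 minutes, and rank the compounds at matched doses by the percentage fall in radical area from the methanol control.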